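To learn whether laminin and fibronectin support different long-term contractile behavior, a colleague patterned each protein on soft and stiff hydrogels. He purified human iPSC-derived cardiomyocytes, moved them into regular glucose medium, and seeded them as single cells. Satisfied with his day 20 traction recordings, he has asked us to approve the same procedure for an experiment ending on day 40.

His pilot stops just when glucose looks best. Cells given glucose again are initially bigger and pull harder, yet over the following weeks they weaken and are lost sooner, above all on stiff gels. He could end up blaming a coating for damage that depends on feeding.

We recommend using the purification medium for the entire experiment. It consists of glucose-free RPMI 1640 plus glutamine, B27 with insulin and 4 mM sodium DL-lactate, and the cells need no interval in glucose. He should seed in it around day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for the first 24 hours only. Feeding then continues every second day, with saved positions imaged under 1 Hz pacing on days 20, 30 and 40.

Even then, only about a third of the cells on soft gels may remain measurable, so he needs triple his final target, and more on stiff gels. The benefit has not been consistent across laboratories. A pilot carrying both media to day 40 on each surface will show whether it applies to his.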